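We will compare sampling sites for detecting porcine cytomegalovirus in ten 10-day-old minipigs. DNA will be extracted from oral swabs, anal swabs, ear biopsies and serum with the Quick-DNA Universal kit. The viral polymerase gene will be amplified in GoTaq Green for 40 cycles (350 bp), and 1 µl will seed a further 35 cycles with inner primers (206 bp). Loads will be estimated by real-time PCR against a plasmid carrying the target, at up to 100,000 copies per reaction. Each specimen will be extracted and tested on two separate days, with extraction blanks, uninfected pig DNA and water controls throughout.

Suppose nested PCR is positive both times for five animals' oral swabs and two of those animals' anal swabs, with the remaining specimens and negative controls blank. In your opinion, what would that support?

Let's imagine that we recommend oral swabs and turn out to be wrong, despite clean controls. What could have slipped past them? One candidate is the reference plasmid. It carries our target, and after 75 cycles with a tube opening in between, a few copies of it, or of first-round product, could give a convincing band. A sporadic droplet could land in a specimen and miss every blank.

But what would those droplets have to do? They would have to hit the same seven specimens on two separate days, choose anal swabs only from orally positive animals, and miss every serum, biopsy and negative control. Contaminated reagents would show in the controls, and random splashes wouldn't repeat so neatly. Since we re-extracted, the plasmid would effectively have to be in the original swabs, and nothing suggests that they went near it. We can set that aside.

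So we step back to collection, which repeat extraction can't check. Could a piglet's mouth hold viral DNA from the sow or a littermate? It could, and that matters if we want to prove that each piglet is infected. However, this virus is shed in nasal and oral secretions and is commonly acquired around birth, so real shedding is the simpler reading. Even passively acquired material would be real viral DNA at that site.

We therefore have support for porcine cytomegalovirus DNA in five of the ten piglets, with oral swabs the best of the four specimen types in this group. Anal swabs found two of those five and added none, while serum and ear biopsies found none. We would choose oral swabs for screening at this age and use the planned real-time PCR to compare loads. Five against two gives only a provisional ranking of the swabs, and the five negative piglets could still carry low-level or latent infection.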